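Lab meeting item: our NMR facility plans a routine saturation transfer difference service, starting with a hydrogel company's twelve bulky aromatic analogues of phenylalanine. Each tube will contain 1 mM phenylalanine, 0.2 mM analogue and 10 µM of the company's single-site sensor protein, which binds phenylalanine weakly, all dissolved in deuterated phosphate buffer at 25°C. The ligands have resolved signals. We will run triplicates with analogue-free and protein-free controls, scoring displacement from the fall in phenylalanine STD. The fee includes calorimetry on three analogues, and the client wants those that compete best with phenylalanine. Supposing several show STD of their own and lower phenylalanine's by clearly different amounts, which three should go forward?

I have two possible rankings, the analogues' own STD and the fall in phenylalanine's. Their own signals depend on exchange rate and contact geometry, and a tight, slowly dissociating binder may give almost none. The fall in phenylalanine STD uses the same reporter at the same concentration in every tube, so it is much closer to what the client wants.

Could an analogue change that signal without competing? Everything is in the same buffer, with no cosolvent varying between tubes, and the resolved signals rule out overlap. Each analogue is in twentyfold excess over protein, so binding barely depletes it. Phenylalanine binds weakly, so its fivefold excess should not prevent displacement, and with a single site, competition is the natural reading. Very strong competitors could all flatten the signal and become indistinguishable, but here the reductions clearly differ.

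Bulky aromatic phenylalanine derivatives from a hydrogel company do make me think about self-assembly. Aggregates can be saturated like a protein, giving the analogue an STD signal without any binding to the sensor. They could also recruit phenylalanine and add to its STD, masking displacement. But the protein-free controls contain the same ligand mixtures, so either effect should show up there, as would direct irradiation of a ligand. Nothing stated suggests those controls are positive, and the company's line of business is not evidence of aggregation at 0.2 mM. An analogue might instead inactivate the protein, but I have no particular reason to expect that, and the calorimetry already included will test independently for saturable binding.

With the planned controls read as usual, I see little risk that the ranking reflects anything other than competition, and the triplicates will show whether the gaps exceed the noise. I would send forward the three analogues that cause the largest fractional fall in phenylalanine STD relative to the analogue-free control, regardless of how strong their own STD signals are.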